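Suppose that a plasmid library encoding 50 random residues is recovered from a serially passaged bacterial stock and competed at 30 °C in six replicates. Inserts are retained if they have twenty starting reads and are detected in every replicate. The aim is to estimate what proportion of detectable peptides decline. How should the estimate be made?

A proportion's usual error formula requires independent trials, whereas these objects have a history of descent. Where one ancestor leaves many slightly different offspring, a tally partly measures how prolific that ancestor was.

Passaging can create such offspring among the inserts. They are real molecules in the shared stock, so they can meet both retention rules, and one family may fill a fifth of the table. A large declining family would exaggerate how often peptides do badly, a rising one would understate it, and both would give false precision.

The solution is to group before counting. Unrelated inserts differ at roughly 0.94 × 50 = 47 positions, so near matches are not coincidences. Cluster by single linkage on Hamming distance, choosing a cutoff on the plateau where membership is constant. From each family take the member with the greatest weight, 1/SE². Divide the number of these that decline significantly by the number of families, which is also the sample size for the interval.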